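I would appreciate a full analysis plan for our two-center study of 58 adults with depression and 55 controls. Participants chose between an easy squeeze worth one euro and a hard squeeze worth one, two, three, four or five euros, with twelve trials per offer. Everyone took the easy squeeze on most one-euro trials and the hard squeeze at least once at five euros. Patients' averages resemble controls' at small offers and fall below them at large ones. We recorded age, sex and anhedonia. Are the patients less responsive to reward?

A hasty comparison of overall hard-choice rates would blur your question, which concerns how the gap changes with reward. Treating every trial as independent would also overstate your precision. The usual mixed model handles both problems.

That model can mislead when some people choose hard on every trial, even when it earns nothing extra. They can be about three times as prevalent among patients, making the group appear more willing at low reward and obscuring a high-reward deficit in the remainder. In that case, one counts them by group and presents results with and without them. Reports of this imbalance are mixed, so it is worth checking in any cohort you collect.

Here, everyone mostly chose easy at equal pay, so nobody always chose hard. Everyone also chose hard at least once, so nobody always chose easy. You can proceed with the whole sample.

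1. Specify the group difference in reward response as your primary question.
2. Plot individual and group proportions of hard choices at the five offers.
3. Fit a mixed logistic regression to the trials, with group, reward, their interaction, age, sex and center as fixed effects, and participant intercepts and reward slopes as random effects.
4. Check convergence and compare fitted with observed proportions. If a straight line on the log-odds scale fits poorly, treat the fixed effect of reward as categorical.
5. Report the patient-minus-control difference in predicted probability at each offer, with its confidence interval.
6. Estimate the group difference in the rise from one to five euros, also with an interval.
7. Examine whether anhedonia is associated with hard choices at high reward, accounting for diagnosis.

If the rise is smaller in patients and the interval for that difference excludes zero, conclude that increasing reward draws less additional effort from them on this task.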